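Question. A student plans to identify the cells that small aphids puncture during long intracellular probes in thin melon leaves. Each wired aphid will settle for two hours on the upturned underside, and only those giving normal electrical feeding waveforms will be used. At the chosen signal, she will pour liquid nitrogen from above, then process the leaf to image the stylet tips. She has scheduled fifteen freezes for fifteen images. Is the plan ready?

Model answer. The obvious concern is that wiring prevents normal probing, but she will select insects by their normal waveforms.

More important is that liquid will fall on a small, exposed object just before its position is preserved. Flow can overcome a hold that was perfectly adequate at rest, so the final specimen may no longer show the original arrangement. In antimicrobial assays, for example, poured agar probably drags peptides over the plate, producing inhibition away from the bacteria that made them.

Here the nitrogen is the flow, and the aphid stands directly in its path. The stream tends to throw the insect off and pull the stylets with it. She would collect good recordings but lose many of the markers needed to match them to cells.

Both the orientation and the numbers must change. She should fasten leaf and tether to a holder that turns them together, invert it so that the aphid hangs below, and confirm that the waveform persists. At the signal, she should pour on the face opposite the insect. Leaves lacking a body should be kept, since frozen bodies usually snap off and leave embedded stylets. Even so, retention is only one third to one half, so fifteen images require at least 30 to 45 freezes, with more for dissection losses.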